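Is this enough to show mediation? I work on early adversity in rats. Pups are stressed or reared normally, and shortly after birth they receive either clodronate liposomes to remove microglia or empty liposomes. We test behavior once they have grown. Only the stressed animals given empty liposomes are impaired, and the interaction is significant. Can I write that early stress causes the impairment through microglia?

That sentence could credit stress with a deficit that your injection helped create. Microglia engulf empty liposomes and can be altered by them, and the pups also undergo anesthesia and a needle. If stress does harm only alongside these challenges, clodronate will still appear protective, because it removes the cells responding to both. Stress alone might do nothing.

1. Most importantly, run uninjected, saline, empty liposome and clodronate groups under both rearing conditions. Saline against uninjected tests the procedure, and empty liposomes against saline tests the vehicle.
2. About 24 hours after injection, at every age you use, compare microglia in saline and empty liposome pups. Score the percentage of unbranched cells, since mean branching can hide a change. A rise or a fall counts.
3. For each treatment and sex, calculate the stressed mean minus the normally reared mean. Compare these differences using interaction contrasts with confidence intervals. Similar deficits in all three controls, reduced by clodronate, support a microglial role in stress alone. A deficit only with empty liposomes suggests a vehicle interaction. One in both injected controls but absent from uninjected rats implicates the procedure.
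4. If you compare injection ages, match the anesthetic where possible and check that the stress effect repeats across vehicle cohorts.
5. Measure how long depletion lasts and whether it impairs unstressed rats.

For now, write that stress impaired rats given empty liposomes and that depletion prevented this, adding that the deficit may require the liposomes or the procedure.

The evidence for vehicle effects is thin, and the combined challenge remains a hypothesis, which these groups let you test. It is less worrying if the same deficit is established in uninjected rats of the same sex and testing age, and the vehicle concern does not carry over to liposome-free methods.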